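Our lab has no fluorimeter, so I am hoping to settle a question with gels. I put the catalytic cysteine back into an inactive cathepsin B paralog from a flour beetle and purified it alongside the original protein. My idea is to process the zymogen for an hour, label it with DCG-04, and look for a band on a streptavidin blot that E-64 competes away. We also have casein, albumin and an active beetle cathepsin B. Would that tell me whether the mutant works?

Use protein digestion by mutant versus original as your readout. A revived paralog can cut proteins while reacting poorly with E-64 and giving no band with DCG-04, which is built on the same inhibitor. It may also destroy itself within your hour of processing. An empty blot would therefore settle nothing.

1. Compare its sequence with active relatives. Changes at His110, His111 or Asp224 warn that CA-074 may bind poorly, and a missing Glu245 argues against later tests with Z-Arg-Arg-AMC.

2. Handle both versions identically. Reserve lanes for substrate alone, unprocessed zymogen, a pepsin-only mock and your active enzyme.

3. Process with immobilized pepsin at pH 4 and room temperature, taking several samples in the first five minutes and a few up to thirty. Stop with 10 µM pepstatin A, pellet the beads, and add substrate immediately. Adopt the time giving the fastest digestion.

4. Try about 70 nM enzyme with casein in citrate-phosphate buffer containing 2 mM DTT and pepstatin, across pH 4.5 to 7. Boil timed aliquots in sample buffer and estimate the initial rate of band loss by densitometry.

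5. Preincubate with 0.01 to 100 µM E-64, and CA-074 if available, for fifteen minutes. Divide each rate by that of a vehicle sample held equally long, after subtracting substrate-only loss from both.

6. Conclude that the mutant works if digestion is reproducible, increases with processing and enzyme amount, and stays at background for the original and mock. Confirm with albumin. Check on a gel that the original matured and survived, since a vanished control proves nothing. If it digests casein similarly, suspect contamination.

Weak inhibition or a blank blot does not reverse that conclusion, though a second purification helps exclude a stray protease. This behavior is sparsely documented and the resistance is unexplained, so let your own time course and titration show whether it applies.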